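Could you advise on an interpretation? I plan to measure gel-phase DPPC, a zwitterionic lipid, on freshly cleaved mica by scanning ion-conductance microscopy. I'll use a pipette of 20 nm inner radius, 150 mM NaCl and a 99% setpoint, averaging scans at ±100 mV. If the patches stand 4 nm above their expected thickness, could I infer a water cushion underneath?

Your step runs between two unlike materials, so ask what else changes as the probe crosses it. A derived number credits everything that raises it to the property on its label. Dopamine transporter scans show this: scaling a small head to a template enlarges the target region, so a fixed sample of its brightest voxels overstates binding.

Your equivalent of head size is surface charge. Even in this much salt, the pipette stays farther above DPPC than above negative mica. That alone can supply your 4 nm, so you couldn't infer a cushion.

The clearance has its maximum near zero charge and drops for either sign, which is why averaging polarities leaves an error. Keep the scans separate, waiting 2–5 minutes after switching. Their difference, h(−100) − h(+100) in nm, times 5.8 estimates charge contrast in mC/m². A step between stacked DPPC layers gives a reliable layer spacing, but misses any water against the mica. For that, measure height above the substrate by atomic force microscopy at about 100 pN, or estimate it by modelling your pipette's clearance over each surface.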